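A microbiome researcher would naturally assume that stool containing most genes of a bile acid conversion pathway contains bacteria that perform it. In short bowel syndrome, however, several of those genes turn up when the products are nearly absent, probably because other bacteria carry lookalikes. A more exclusive gene, baiE, is a better guide.

In general, a sign that accompanies the target need not be confined to it, and several such signs can agree while all being misleading.

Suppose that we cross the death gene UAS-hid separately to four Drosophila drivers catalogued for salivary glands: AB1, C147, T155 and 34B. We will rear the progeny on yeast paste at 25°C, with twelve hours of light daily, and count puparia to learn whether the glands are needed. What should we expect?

Each cross takes presence in the target to mean absence elsewhere, and so risks crediting the target with what other cells do.

| Stool survey | Fly crosses |
|---|---|
| Widely shared genes | Four catalogued drivers |
| True pathway carriers | Gland cells |
| Other bacteria, probably | Vital tissues, probably |
| Capacity overcalled | Need for glands overstated |

The comparison suggests excess deaths, but their extent is a particular fact about these drivers: none gives surviving larvae. Four matching results would look persuasive, yet glandless larvae can pupariate on soft food.

The remedy is a more exclusive driver, GawB-derived hsp70-Gal4, which is active in larval glands without any heat shock. Verify gland-only nuclear GFP in each instar, then cross to UAS-hid. Rear at 25°C and stay below 30°C throughout, to avoid inducing it across the body. Provide fresh, moist paste of about equal parts yeast and water. Confirm gland loss, and measure the fraction pupariating in a pilot, since no dependable rate is established.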